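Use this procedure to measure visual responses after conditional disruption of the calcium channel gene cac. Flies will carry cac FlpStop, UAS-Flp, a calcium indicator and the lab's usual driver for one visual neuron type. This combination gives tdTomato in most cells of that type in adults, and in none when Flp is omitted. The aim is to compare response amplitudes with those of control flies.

1. Confirm that the cross uses the listed allele and driver. New pairings need a pilot because a working reporter can stay dark in particular cells, as Gad1 and VGlut reporters do in Mi1. This pairing already labels most of its targets, so it has shown that it can invert and express tdTomato. Skip the pan-neuronal cross.
2. Raise experimental flies and no-Flp controls together, and record them at the same age. This keeps rearing differences out of the comparison.
3. Take a red-channel image of each field before presenting stimuli, and select the red cells. Since flies without Flp are dark, these cells carry an inverted cassette.
4. Record the same cell type in the no-Flp flies, using identical stimuli and imaging settings. These supply the comparison without any assumption about the occasional unlabelled neighbour.
5. Average the responses within each fly, because cells from one animal are not independent. Compare the two groups, and report the difference as the effect of inverting the cac cassette.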